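**Negative results and obstructed routes**

An infection researcher would ordinarily take surviving biofilm as evidence of drug tolerance. Inside intact catheter pieces implanted under rodent skin, however, bacteria can survive a drug that works on pieces split lengthwise. Host tissue plugs the closed tubes and probably keeps the drug out.

Similarly, when labelled lipid fails to move between cells on opposite sides of a fine-pored membrane, direct contact seems necessary. Yet unfiltered medium from the donor cells can transfer it, possibly in particles too large for the pores.

In both cases, the apparatus appears to come between a substance and its destination, and failed delivery is mistaken for biology.

**Worked case**

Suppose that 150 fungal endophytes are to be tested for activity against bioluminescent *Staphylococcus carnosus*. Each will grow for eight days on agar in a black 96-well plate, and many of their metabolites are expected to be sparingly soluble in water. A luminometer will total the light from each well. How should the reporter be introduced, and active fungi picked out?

This assay also depends on a journey, from colony to reporter, and cells that the compound misses will testify against it. A conventional agar overlay would stand where the plug and the membrane stood. Over bacterial producers, embedded *S. aureus* can remain luminous around the wall, probably through poor diffusion of hydrophobic antibiotics, and that remnant conceals the hit. Similar false negatives are plausible with these fungi.

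Since the experimenter supplies this barrier, it can simply be omitted. Add the reporter in broth, beginning with 100 µL at 5 × 10⁵ CFU/mL. Test the suspicion by imaging a known hydrophobic-antibiotic producer under both broth and agar, where a ring confined to agar would confirm it. Read the screen at 24 and 48 hours. To avoid selecting fungi that merely compete well, require light no greater than the mean of reporter-free blanks plus four standard deviations.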